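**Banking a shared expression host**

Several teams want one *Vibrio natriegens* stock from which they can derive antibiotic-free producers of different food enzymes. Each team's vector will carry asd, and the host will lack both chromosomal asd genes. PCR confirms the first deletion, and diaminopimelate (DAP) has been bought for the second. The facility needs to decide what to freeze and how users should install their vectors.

Bank a strain carrying a curable asd helper plasmid. An empty host is probably unobtainable, since added DAP seems not to sustain this species.

1. Install the constitutive helper before the second deletion, so DAP synthesis never stops. Exclude the guide target and homology arms to protect it.
2. Sequence both loci before freezing, because growth cannot distinguish complemented mutants.
3. Have users introduce a compatible asd vector before curing the helper, so one copy always remains.

Evidence is limited. Before promising plasmid-free stocks, switch off a tightly regulated copy and test several DAP concentrations with lysine, threonine and methionine.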